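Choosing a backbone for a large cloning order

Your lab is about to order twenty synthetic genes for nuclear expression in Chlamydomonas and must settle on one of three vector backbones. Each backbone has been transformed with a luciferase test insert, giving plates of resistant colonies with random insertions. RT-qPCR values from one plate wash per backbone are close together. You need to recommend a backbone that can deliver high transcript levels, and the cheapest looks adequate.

Hold the order until you have assayed individual colonies for luciferase. Plate washes often consist mainly of silent transformants, since expressers make up anything from less than 5% to about 80%. Where they are uncommon, background can make a strong backbone resemble a weak one by RT-qPCR, even though luminescence would distinguish them.

Test the same number of random colonies for each backbone, starting near 160. Correct the readings for the parent's signal, normalize to chlorophyll fluorescence, and note the proportion positive. If it is low, regrow the five leaders from each set, confirm their activity, and isolate DNase-treated RNA from each clone. Compare them by 2^(−ΔΔCq), with the cheapest backbone as the control. If positives predominate throughout, replicated washes may suffice.

Base the purchase on three separate figures. Top-clone mRNA shows what a backbone can achieve, the proportion positive indicates the screening effort, and unselected pool luminescence shows population performance.

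This failure is sparsely documented and reports conflict. Check locally that RNA follows activity and stands well above parental and no-reverse-transcriptase controls.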